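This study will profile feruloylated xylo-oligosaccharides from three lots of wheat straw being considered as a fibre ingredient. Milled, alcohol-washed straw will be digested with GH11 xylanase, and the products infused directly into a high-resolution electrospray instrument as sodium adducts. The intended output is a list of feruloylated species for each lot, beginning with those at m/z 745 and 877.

Each lot will first be digested in paired aliquots, one with xylanase only and one also receiving CE6 acetylxylan esterase. The reason comes from MALDI-TOF of young grain, where, in at least one wheat cultivar, weak feruloylated peaks can be picked out only after the double digest. Acetylated products at 743 and 875 also put M+2 isotopes at the target masses. Whether straw behaves similarly under electrospray needs testing.

We will inspect averaged scans for 42 Da ladders and, if they occur, increase the esterase until they are gone. Candidates still above noise will be assigned as feruloylated by mass. Any that disappear will be withheld, and we will test the esterase on mature grain for ferulate removal.

Resolving the isotopes will not excuse us from this comparison, since the enzyme may help form the target ions as well as clear their surroundings. For every lot showing ladders, the ferulate list will come from the double digest, and acetylation will be described from its xylanase-only partner.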